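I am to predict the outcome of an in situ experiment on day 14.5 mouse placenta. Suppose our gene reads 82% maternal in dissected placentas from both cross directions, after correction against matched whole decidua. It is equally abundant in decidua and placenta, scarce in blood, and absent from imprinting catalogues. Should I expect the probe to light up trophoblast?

My only evidence of location would be that the RNA came out of a particular lump of tissue. Anything stuck to a structure gets measured with it. Biofilm images have this trouble when bacteria that have merely settled are counted as attached growth.

My settled cells would be the mother's, clinging where trophoblast invades. They form such a thin band that a gene they express strongly could look ordinary in whole decidua. The correction would probably remove too little, however well it balanced the other genes, and swapping the parents would reproduce the error.

So I shouldn't promise trophoblast staining. The signal may well be mainly maternal, and neither the 82% nor the lack of enrichment argues otherwise. I'll cut sections with the decidua still attached and inspect the boundary. If maternal cells stain there, the bulk ratio can't tell me which allele trophoblast uses, even if both sides are positive. I'll withhold the imprinting call until we have allele counts from cultured trophoblast.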